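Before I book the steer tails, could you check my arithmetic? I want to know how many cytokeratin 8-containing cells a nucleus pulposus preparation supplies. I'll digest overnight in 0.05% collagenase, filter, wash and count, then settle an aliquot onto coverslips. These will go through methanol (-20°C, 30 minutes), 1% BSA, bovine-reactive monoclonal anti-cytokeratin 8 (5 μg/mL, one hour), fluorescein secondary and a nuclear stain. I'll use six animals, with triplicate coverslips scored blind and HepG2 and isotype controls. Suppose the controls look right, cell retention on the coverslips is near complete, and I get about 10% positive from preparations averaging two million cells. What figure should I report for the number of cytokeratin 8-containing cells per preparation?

The positive fraction can be multiplied by the total yield if the coverslips represent the suspension, and near-complete retention supports that. Could some cells score negative because methanol never opened them? That would make your count low, but methanol extracts membrane lipids within minutes, and these are isolated, washed cells fully exposed to it for half an hour. It is also a standard fixative for keratin filaments, so I see no reason to expect an appreciable hidden population. That leaves 0.10 × 2,000,000, which you should calculate for each animal to show the spread across the six. Report about 200,000 cytokeratin 8-containing cells per preparation.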